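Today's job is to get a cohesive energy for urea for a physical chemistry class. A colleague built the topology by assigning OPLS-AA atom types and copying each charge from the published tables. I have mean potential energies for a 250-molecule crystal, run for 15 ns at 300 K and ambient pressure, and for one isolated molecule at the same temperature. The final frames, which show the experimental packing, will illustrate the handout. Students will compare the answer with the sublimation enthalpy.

Rejecting this run just because it says OPLS-AA and urea would be a mistake. The collapse I remember arises with LigParGen, whose stronger, molecule-specific charges appear to produce a dense amorphous solid with a deceptively reasonable energy. These charges were copied from the tables, so that cause is absent, as the final packing also shows.

I can proceed normally. I will divide the crystal's mean potential energy by 250, subtract the isolated molecule's mean, and give the class the magnitude to compare with the sublimation enthalpy.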